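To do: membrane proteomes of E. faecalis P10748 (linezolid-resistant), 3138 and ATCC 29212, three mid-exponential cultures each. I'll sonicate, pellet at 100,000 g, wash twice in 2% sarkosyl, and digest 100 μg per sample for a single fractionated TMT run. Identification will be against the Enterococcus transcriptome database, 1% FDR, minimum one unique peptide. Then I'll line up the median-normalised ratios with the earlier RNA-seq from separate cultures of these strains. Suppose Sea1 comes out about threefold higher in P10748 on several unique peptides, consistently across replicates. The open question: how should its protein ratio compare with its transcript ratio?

The two ratios measure different things. RNA-seq gives relative transcript abundance in whole cells at harvest. TMT here gives a protein's share of the sarkosyl-insoluble pellet, which also depends on translation, export, anchoring, turnover and recovery. Sea1 is a cell wall-anchored surface exclusion protein, so finding it in this envelope-rich material is reasonable. The RNA also came from separate cultures, which loosens the relationship further.

If the RNA-seq shows no matching increase, should I suspect a false Sea1 signal? That would be a fair worry for a one-peptide hit, which my threshold allows. Here it would require several unique peptides to be wrongly assigned to the same protein at 1% FDR, all with a consistent strain difference, which is very unlikely. Co-isolated peptides generally pull TMT ratios towards one, so they are more likely to shrink a real difference than to create this one. A modest loading error is removed by median normalisation. Missing transcript support would therefore not overturn the protein result.

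For lining up the tables, sea1 is typically carried on pheromone-responsive plasmids, so it can only have a transcript ratio if it was in the RNA-seq reference. A missing entry is not a measurement of unchanged expression. If a comparator lacks the gene, its TMT channels will still contain background signal, and the transcript ratio could be far larger than the protein ratio.

I expect the transcript most likely to be higher in P10748 too, but there is no reason for it to be threefold. It could be considerably larger, smaller or even flat, and a mismatch alone would not establish post-transcriptional regulation. I'll compare direction rather than magnitude, and report Sea1 as about threefold enriched in the P10748 fraction whether or not the RNA agrees.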